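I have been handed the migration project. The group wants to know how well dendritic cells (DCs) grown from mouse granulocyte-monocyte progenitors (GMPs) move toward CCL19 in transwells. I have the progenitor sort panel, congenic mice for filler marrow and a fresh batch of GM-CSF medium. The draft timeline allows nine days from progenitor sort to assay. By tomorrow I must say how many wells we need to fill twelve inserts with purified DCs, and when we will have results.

I need to move the assay into the third week before calculating anything else. Nine days would cover DCs from monocyte-dendritic cell progenitors, which peak by about day 7, but GMP-derived DCs peak after two weeks. If I sized the experiment from an early count, I would order far too many mice and still miss the main wave.

I will pencil in days 16–21. That estimate comes from a single group's conditions, so I want a pilot in our medium. Each well gets 500–1,000 GMPs and 50,000 filler cells, with half the medium renewed every three to four days. On days 7, 14, 17 and 21, I will work out live cells × donor fraction × DC fraction among donor cells. The number of wells is then the DCs needed for twelve inserts divided by the best yield per well, plus an allowance for sorting losses.

For the assay, I will gently collect loose cells and sort live donor CD11c+ MHC II-high cells, expecting most to carry CD32b. Tomorrow I will ask for three weeks per culture round.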